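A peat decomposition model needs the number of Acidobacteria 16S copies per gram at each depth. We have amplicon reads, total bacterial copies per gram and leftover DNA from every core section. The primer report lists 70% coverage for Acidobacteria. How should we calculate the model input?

Most people would multiply read share by total copies and divide by 0.70. But a starting share p, amplified a-fold, yields read share r = pa/ā, where ā is the community's abundance-weighted mean amplification. Thus r/p = a/ā, which can exceed 1 despite poor coverage. Dividing could enlarge an overestimate.

Instead, estimate p on the leftover DNA as Acidobacteria qPCR copies over total bacterial copies. Where r/p departs from 1 either way beyond replicate scatter, check by shotgun sequencing before modelling. Compare weighted primer scores with plain mismatch counts too, as counts may predict reads better.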